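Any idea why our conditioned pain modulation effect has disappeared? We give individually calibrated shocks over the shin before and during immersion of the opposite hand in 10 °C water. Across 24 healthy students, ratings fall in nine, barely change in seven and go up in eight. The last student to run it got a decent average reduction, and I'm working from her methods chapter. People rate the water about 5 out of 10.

My best bet is that the shock ratings are a weak readout, with drift masking a small effect. Electrical pain often shows less reliable modulation than pressure pain, and your split looks like noise around zero. Water rated 5 should be adequate.

In order, I'd check these:

1. The baseline may be drifting, since repeated shocks can sensitise. Give several familiarisation shocks, calibrate to about 5 or 6 out of 10, and average at least five ratings per phase, 10 seconds or more apart.
2. Your timing may differ from hers. Start shocks about 30 seconds into immersion, once the cold pain has built, and circulate the water. Leave at least 15 minutes before repeating.
3. Participants may be blending the two pains or expecting the cold to make shocks worse. Use a neutral script, ask specifically about the shin, and rate the water separately.

The quickest check is to plot your existing ratings trial by trial, looking for a climb before immersion. Also ask your predecessor to watch a session or share her script and raw data, since chapters omit details and her effect may have been a lucky overestimate.

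Then pilot about ten people with cold and 32 °C water in counterbalanced order, adding pressure pain thresholds over tibialis anterior. If only pressure shows inhibition, switch to that. If neither does, try water at 6 to 8 °C, within your ethics approval.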